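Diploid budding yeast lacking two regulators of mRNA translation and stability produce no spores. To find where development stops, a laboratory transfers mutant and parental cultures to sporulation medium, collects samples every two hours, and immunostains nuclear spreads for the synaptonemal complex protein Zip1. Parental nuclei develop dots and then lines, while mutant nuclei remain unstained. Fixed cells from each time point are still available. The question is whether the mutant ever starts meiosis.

Test a second meiotic marker that does not depend on Zip1, and judge entry by agreement among independent readouts. The need for this follows from how the signal is made.

Entry switches on meiotic genes. The ZIP1 transcript must then survive and be translated, and its protein must accumulate on chromosomes. Finally, an antibody must bind it. An unstained nucleus means that some link in this chain failed, but does not identify which. Deleted RNA regulators could break a middle link while leaving entry intact, making a whole meiotic culture appear blocked.

Other consequences of entry branch off before that link. A true block should remove all of them, whereas loss of Zip1 alone should spare several. The steps below distinguish those predictions.

1. Stain spreads across the time course for foci of the meiosis-specific recombinase Dmc1, which can form without Zip1.
2. Look for departure from the vegetative state by following dispersal of the centromere cluster with a kinetochore stain.
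3. Look for a structural sign of prophase, such as telomere clustering in a bouquet. This stage is brief, so sample closely.
4. Run the parent to verify each reagent and an ime1 deletion diploid as a control that cannot enter. Stain a general chromatin antigen to confirm that mutant spreads are accessible. None of these controls proves that the mutant can make Zip1.
5. Score entry when Dmc1 and nuclear reorganization agree, even without Zip1. Do not require divisions or spores, because cells can start and then stop.
6. Score no entry when nuclei resemble the ime1 control and lack both meiotic markers and meiotic organization. Resolve disagreements with a further marker, such as Rec8.
7. Report the positive fraction at each time and the readouts used.

This reasoning draws on one worm gld-1 gls-1 allele combination, in which HIM-3 is undetectable despite entry. In yeast it remains a possibility to test, and demonstrating entry would not demonstrate normal synapsis.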